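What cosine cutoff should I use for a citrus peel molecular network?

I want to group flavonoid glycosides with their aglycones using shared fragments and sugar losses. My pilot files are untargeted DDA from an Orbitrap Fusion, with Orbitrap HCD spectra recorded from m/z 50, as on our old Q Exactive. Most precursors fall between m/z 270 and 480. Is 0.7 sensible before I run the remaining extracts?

Best answer: Revisit acquisition before choosing a cutoff. The Fusion tends to lose fragments beyond about five times the scan's first mass, so your Q Exactive setting gives useful coverage only to around 250. Your aglycone ions lie higher, and no cutoff restores missing peaks. Reacquire from m/z 85, which reaches roughly 425, and collect any smaller fragments in another run. Not every lab sees this, so inject a glycoside standard at both starts, changing nothing else. If its aglycone ion gains absolute intensity at 85, build the network from the new spectra.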